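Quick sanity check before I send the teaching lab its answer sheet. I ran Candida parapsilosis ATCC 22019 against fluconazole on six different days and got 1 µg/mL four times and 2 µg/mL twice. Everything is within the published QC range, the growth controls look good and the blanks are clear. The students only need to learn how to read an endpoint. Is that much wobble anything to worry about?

No, that's normal. Broth microdilution is generally reproducible to within one twofold dilution either way, and your six results cover just two adjacent dilutions, all in range with good controls. There's no need to repeat anything.

For the answer sheet, I'd put: "Expected MIC is 1 to 2 µg/mL. Read the lowest concentration that reduces growth by about 50% compared with the growth control." Give credit for any correctly read result within the published QC range for your method and reading time.

Remind the students that slight haze above the MIC is normal with fluconazole, since looking for the first completely clear well will make them read too high.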